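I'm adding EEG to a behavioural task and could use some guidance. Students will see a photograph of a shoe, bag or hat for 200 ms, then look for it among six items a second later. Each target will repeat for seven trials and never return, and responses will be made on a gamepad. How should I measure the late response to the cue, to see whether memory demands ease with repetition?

You'll find a ready-made method in papers that use simple shapes, but your cues are of another kind. Component names carry assumptions about sign and location that needn't survive a change of material. Copy only the time window, and you can measure a real effect accurately while describing its opposite.

Those papers score a late positive component (LPC), and take its decline as easing load. Photographs of objects tend to produce a largely negative waveform, whose late part resembles a frontocentral slow wave. Whether meaning, complexity or something else is responsible isn't known. As the same shoe repeats, expect that negativity to lessen and voltage to rise. Called an LPC, it would imply that demands grow while your students get better.

Start with an average of all seven presentations, referenced to averaged mastoids and baselined to the 200 ms before the cue. View Fz, Cz and Pz separately, and map 475–700 ms to see whether you have a centroparietal positivity or a sustained frontocentral negativity. Set aside 200–250 ms for the N2 and 350–450 ms for the N400, which are associated with novelty and familiarity and need their own scores. If the late wave is the frontocentral negativity, take each student's signed mean at Cz over 475–700 ms for every presentation, and report an upward change as a shrinking negative slow wave.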